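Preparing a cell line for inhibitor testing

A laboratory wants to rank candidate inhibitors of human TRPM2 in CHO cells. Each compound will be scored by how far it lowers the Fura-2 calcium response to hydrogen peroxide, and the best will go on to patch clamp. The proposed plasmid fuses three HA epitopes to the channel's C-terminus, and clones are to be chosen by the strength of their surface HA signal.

Shorten the tag before selecting clones. On human TRPM2, a C-terminal triple HA nearly eliminates the peroxide response and greatly lowers ADP-ribose currents, leaving little activity to inhibit. Because the impaired channel still reaches the plasma membrane, a strong surface signal cannot identify a useful clone.

Place a stop codon directly after the first HA repeat by mutagenesis, and verify it by sequencing. This recovers most function. Full equivalence to wild type remains unproven, so compare both responses with those of untagged and mock-transfected cells before ranking compounds.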